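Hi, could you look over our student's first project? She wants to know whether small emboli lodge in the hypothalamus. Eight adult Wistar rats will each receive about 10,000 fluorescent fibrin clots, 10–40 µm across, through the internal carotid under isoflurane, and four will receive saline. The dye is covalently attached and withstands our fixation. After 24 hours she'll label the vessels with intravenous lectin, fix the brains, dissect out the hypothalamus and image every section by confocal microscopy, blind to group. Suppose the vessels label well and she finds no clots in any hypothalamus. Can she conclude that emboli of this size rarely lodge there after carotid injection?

I first want to know whether she would see a clot if one were there. Objects of 10–40 µm are easily resolved by confocal microscopy, the dye survives fixation, and imaging every section removes sampling gaps. Good lectin labelling shows that the tissue can be imaged, and blinding with saline controls deals with scoring bias and autofluorescence. I doubt the dose is too small either: even if only 1% of the clots went to the hypothalamus, that would be about 100 per rat.

However, she is asking where clots lodge and measuring where they remain a day later. Fibrin is the natural substrate of plasmin, and cerebral endothelium releases tissue plasminogen activator, so the obstruction can provoke its own removal. Clots this small have a large surface for their volume and could well dissolve, fragment or move on within hours. Covalent attachment does not rescue the signal, since the dye leaves with the degradation products. I don't know how quickly this preparation clears, but nothing stated shows that it lasts 24 hours. A hypothalamus that trapped many clots and cleared them could look just like a saline control, with open, well-labelled vessels.

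There is also no evidence of delivery, because she examines only the hypothalamus. Clots that stuck in the catheter or went down the pterygopalatine artery would give the same blank. Finding clots in the cortex at 24 hours would confirm delivery, but would not settle the first problem, because regions may clear them at different rates.

I would therefore move half of the clot-injected rats, with half of the controls, to fixation within minutes of injection, and image the ipsilateral cortex and striatum in every animal. An empty hypothalamus at that early time, alongside plentiful clots elsewhere, would support her claim.

As designed, she cannot conclude that these emboli rarely lodge there. The risk that they lodged and were cleared is substantial, and she could report only that none were detectable at 24 hours.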